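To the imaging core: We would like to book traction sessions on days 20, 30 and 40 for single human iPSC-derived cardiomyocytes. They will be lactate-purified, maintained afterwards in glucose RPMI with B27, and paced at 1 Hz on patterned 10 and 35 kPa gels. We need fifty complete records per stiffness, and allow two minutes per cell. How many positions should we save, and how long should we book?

Your booking depends on the fraction of cells that reach the last session, and that depends on how they are kept. A culture's early appearance is an unreliable guide, since conditions that boost it at first can shorten its useful life.

Your return to glucose may be such a case. It can produce larger, stronger cells for the first session that then weaken and die sooner, above all on 35 kPa. You could reach day 40 well short of fifty, with no way to add cells that lack a baseline.

We suggest leaving them in purification medium, which can sustain them throughout without glucose recovery. Feed every two days with glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate. Even then, expect to retain only about a third on 10 kPa, so save around 150 positions and book five hours for those gels on day 20. Stiff gels will need more. Experience differs between labs, so first pilot both media on both gels through day 40. Then divide fifty by the retained fraction in your chosen medium to set each starting count.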